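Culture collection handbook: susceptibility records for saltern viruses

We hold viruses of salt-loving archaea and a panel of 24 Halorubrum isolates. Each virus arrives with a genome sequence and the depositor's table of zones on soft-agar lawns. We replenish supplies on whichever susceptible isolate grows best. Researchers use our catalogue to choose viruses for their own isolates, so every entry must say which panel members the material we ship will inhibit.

Each zone in a depositor's table arose when particles made by one strain met cells of another. Both strains can affect the result, possibly because the producer methylates viral DNA and so protects it from restriction. In phages, changing the producer can take spot coverage from roughly 10% to 70%. Copying the table onto a replenished batch could therefore badly mislead users. That scale rests on limited bacterial evidence, so measure the effect for our viruses.

1. Plaque purify the virus and grow it on at least two permissive isolates, including the one used for shipping. Do this even if their annotated restriction-modification systems match, because gene lists do not show enzyme activity.
2. Give each virus and producer pair its own record, since the result describes that pair.
3. Spot the batches together at equal titre in triplicate, so that dose and lawn condition cannot explain a difference. Score zones as clear, turbid or absent.
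4. Calculate Dice similarity, 2c/(a + b), where a and b count the isolates each batch inhibits and c counts those shared. Equal totals can hide different patterns. Compare viral genotypes only within one producer.
5. For untested batches, estimate the shift from other viruses grown on the same two isolates, since one producer may generally give broader batches. Otherwise, state that severalfold change is possible. Isolates lacking the receptor should remain resistant.
6. If batches differ, retest after gradient purification to exclude soluble inhibitors, and sequence both to detect mutations or viruses released by the producer. Keep the records separate regardless, because even CsCl-purified particles with identical genomes can differ in range.
7. Plate dilutions and divide each titre by that on a common reference isolate. This efficiency of plating is needed because concentrated drops can clear without replication.
8. Passage each batch through the other producer. A pattern that follows the latest producer indicates a reversible, non-genetic effect. Enter methylation as the cause only with support from comparing native DNA modifications.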